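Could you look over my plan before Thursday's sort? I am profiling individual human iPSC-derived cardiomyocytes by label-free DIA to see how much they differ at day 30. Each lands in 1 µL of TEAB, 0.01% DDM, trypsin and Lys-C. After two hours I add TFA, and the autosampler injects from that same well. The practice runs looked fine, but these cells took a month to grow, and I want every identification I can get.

Cysteine thiols oxidize readily at digestion pH but only slowly in acid. Your mix leaves them exposed during digestion, which costs you their peptides. Supplement it with 1 mM fresh DTT as a starting dose, and do not alkylate. Acidify to around pH 2 as soon as digestion ends, then keep the plate chilled. Switch off fixed carbamidomethylation so the software can find them. Precursors might rise by nearly a fifth, though other labs' outcomes vary. First run size-matched cells with and without DTT, searched individually, and confirm that cysteine and total identifications improve.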